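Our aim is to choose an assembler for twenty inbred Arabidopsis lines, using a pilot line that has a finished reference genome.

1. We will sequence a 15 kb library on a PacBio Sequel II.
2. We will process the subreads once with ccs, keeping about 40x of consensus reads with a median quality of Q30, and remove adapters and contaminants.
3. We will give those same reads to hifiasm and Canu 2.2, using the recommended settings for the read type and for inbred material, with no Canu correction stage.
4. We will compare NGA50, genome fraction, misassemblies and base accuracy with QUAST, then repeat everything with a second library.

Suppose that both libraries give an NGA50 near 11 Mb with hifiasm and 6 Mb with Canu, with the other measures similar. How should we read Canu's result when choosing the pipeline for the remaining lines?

Canu's shorter NGA50 would be misleading if it had been run in a way that handicapped it, so the missing correction stage is what catches my eye. Canu originally needed that stage to turn noisy long reads into something it could assemble. These reads, though, have already been through ccs and have a median quality of Q30. Version 2.2 has a dedicated HiFi mode, which skips that stage on purpose, compresses homopolymers and uses stringent overlaps. Since the outline specifies the recommended settings for the read type, I see no handicap.

I also wonder whether hifiasm, designed to separate haplotypes, could be flattered by inbred material. Unnecessary duplicate purging can remove real repeats, but the inbred settings address that, and similar genome fractions argue against substantial loss. Nor is reckless joining a likely explanation. NGA50 breaks contigs at misassemblies, and the misassembly counts are similar anyway. Because it is calculated against the reference length, any extra small contigs from Canu would not pull its score down.

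The reference could distort the comparison if it came from another accession, since true structural differences would be scored as errors. Here it belongs to the pilot line itself. Both programs also receive identical cleaned reads at 40x, which is ample for either, and getting the same gap from a second library makes an accident of sampling unlikely.

That leaves a real difference in how far the programs can assemble through this genome, probably at repeats. An NGA50 of 11 Mb approaches the scale of an Arabidopsis chromosome arm, so the gain over 6 Mb is useful. The other lines will have somewhat different repeats, and I expect the size of the gap to vary, but they are inbreds of the same species and the pilot is a reasonable guide.

I would take Canu's result at face value, as a similarly accurate and complete but less contiguous assembly. I am confident of that for the pilot and fairly confident the ranking will carry over, so I would go ahead with hifiasm for the remaining lines.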